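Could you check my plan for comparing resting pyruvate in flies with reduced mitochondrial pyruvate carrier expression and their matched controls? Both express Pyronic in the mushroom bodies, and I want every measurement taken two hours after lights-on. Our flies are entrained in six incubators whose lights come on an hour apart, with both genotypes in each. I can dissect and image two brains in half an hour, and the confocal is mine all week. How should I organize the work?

The usual approach is to image each brain live, and its flaw is that a queue at the microscope spreads samples across circadian time. When a whole cohort reaches the target hour together, you can avoid that queue by fixing brains in ice-cold 4% paraformaldehyde for 30 to 45 minutes, which leaves relative resting differences detectable.

Your staggered incubators already remove the queue. A new pair reaches the target time every hour, and you need only half an hour per pair, so go ahead with live imaging.

Take one fly of each genotype from each incubator about two hours after its lights come on, alternating which goes first. Dissect in physiological saline and keep the delay before imaging equal. Excite near 458 nm, collect both emissions, correct for background, and calculate R = YFP/CFP separately for each lobe. Compare genotypes using one value per brain for each lobe, accounting for incubator and day. Higher R means less pyruvate. Confirm in spare brains that adding pyruvate lowers R.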